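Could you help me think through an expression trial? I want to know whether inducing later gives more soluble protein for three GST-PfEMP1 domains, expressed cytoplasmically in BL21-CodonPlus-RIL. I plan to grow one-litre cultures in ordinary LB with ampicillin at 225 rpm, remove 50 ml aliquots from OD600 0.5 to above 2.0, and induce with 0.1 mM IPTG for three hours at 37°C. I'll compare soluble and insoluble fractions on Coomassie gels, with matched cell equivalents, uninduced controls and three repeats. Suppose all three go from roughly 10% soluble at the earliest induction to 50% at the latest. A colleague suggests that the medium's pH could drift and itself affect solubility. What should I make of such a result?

I would take it as good evidence that later induction raises the soluble fraction about fivefold for all three domains, and I would adopt it.

Your colleague is right that LB drifts, typically from about pH 7 towards roughly 8 as cells consume amino acids and release ammonia. However, your proteins fold in the cytoplasm, which E. coli holds at roughly pH 7.4 to 7.8 across that range, and they are then extracted into the same lysis buffer. A direct pH effect is therefore very unlikely to move solubility from 10% to 50%. Any indirect effect on the cells is simply part of inducing late, along with slower growth and depleted nutrients, so it leaves your conclusion intact.

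The likeliest explanation is that slower synthesis leaves fewer folding chains available to aggregate, although this trial doesn't establish the mechanism. For scale-up, multiply the soluble band intensity per cell equivalent by the harvest density, and choose the late time point giving the most soluble full-length protein per litre.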